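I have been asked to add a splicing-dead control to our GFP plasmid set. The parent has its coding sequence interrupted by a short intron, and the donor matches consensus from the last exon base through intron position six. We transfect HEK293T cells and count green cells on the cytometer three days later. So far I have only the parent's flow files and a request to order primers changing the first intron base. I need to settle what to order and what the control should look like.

A transfected reporter with consensus donor flanks stays fluorescent when just one of the first two intron bases is changed. The flanks probably keep U1 pairing, and with so many plasmids per cell, even imperfect splicing can carry a cell over the gate. I should therefore expect the requested mutant to give a substantial green population, possibly near the parent's. Picking a substitution that is rare in genomes would not reliably help.

Darkness takes two hits, so I will order primers changing both donor bases. One donor change plus an altered flank is my backup.

I will clone a few double mutants and transfect them in parallel with the parent and the single mutant, including a red transfection marker throughout. A marker-only well will define background. On day three I will apply one green gate to all marker-positive cells and keep a double mutant that matches background. I will record intensity too, since percent positive can saturate.

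This rule rests on one intron in two cell lines, so that pilot matters. Any claim about splicing itself will need RNA measurements.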